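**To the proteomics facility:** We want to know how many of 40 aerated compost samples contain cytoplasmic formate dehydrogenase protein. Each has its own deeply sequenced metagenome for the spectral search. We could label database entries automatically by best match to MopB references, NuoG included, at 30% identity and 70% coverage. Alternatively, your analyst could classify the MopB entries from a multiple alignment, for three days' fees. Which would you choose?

**Reply:** The standard worry in metaproteomics is a database that doesn't represent the sample, and your matched metagenomes answer it.

What remains is that a correctly identified peptide inherits whatever function was assigned to its parent sequence. If that assignment rests on overall similarity, proteins that have kept an enzyme's framework but shed its cofactor can pass under the enzyme's name. One lost ligand weighs too little in the comparison to stop them.

In compost, the likely intruder is NuoG from the complex I of aerobic bacteria. Its peptides could give excellent spectra, pass our false discovery filter, and be reported as formate dehydrogenase. Samples would then look positive simply because their bacteria respire. The mislabeling is known from genome searches, although how far it would carry into your protein results has to be checked.

Choose the analyst. Listing NuoG as a reference is not enough to keep it out of the enzyme family, so each entry needs its ligand read, regardless of score. We'll retranslate full genes with selenocysteine preserved, align them with catalytic and cofactor-less references, and locate the metal ligand using a known structure. Entries with cysteine or selenocysteine there will stay, well-aligned entries without it will lose the enzyme label, and fragments will be flagged as unresolved. All will remain in the spectral database, but we'll call a sample positive only on peptides specific to retained entries, and give a second count that includes the unresolved ones.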